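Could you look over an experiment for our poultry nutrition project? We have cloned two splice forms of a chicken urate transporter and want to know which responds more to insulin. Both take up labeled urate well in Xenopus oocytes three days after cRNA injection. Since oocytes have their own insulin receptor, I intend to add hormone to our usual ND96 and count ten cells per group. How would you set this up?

Take the potassium out during both insulin treatment and uptake. Even ND96's 2 mM K⁺ can hide a severalfold response through the oocyte's receptor and reverse which splice form looks more responsive. After expression, rinse into 98 mM NaCl, 1.8 mM CaCl₂, 1 mM MgCl₂ and 5 mM HEPES, pH 7.4. Keep an ND96 arm to check that your chicken proteins work without K⁺, with untreated and water-injected cells in both buffers. After background subtraction, report stimulated minus basal uptake alongside fold change, because removing K⁺ may shift the two baselines unequally.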